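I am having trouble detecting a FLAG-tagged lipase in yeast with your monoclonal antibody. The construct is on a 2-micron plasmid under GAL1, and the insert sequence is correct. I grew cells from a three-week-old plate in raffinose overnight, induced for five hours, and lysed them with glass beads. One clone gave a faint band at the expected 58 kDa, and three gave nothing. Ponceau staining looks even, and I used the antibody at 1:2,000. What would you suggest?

Low expression from the old clones is my best guess, as stored 2-micron transformants can lose copy number or become petite and induce poorly. The faint 58 kDa band is encouraging, provided it is absent from an empty-vector control.

I would work through these in order:

- Start with fresh transformants. Grow four to six in selective 2% raffinose, add 2% galactose at an OD600 of about 0.5, and sample at 0, 2, 5 and 8 hours. Saturated cultures induce poorly. If colonies are smaller than with empty vector, leaky lipase expression may be selecting for poor expressers, so preculture in selective glucose and wash into raffinose only a few hours before induction.
- Check extraction. Lipases can pellet with membranes, float with lipid droplets or degrade during bead lysis. Treat about 2.5 OD units of cells with 0.1 M NaOH for five minutes, pellet, heat in SDS sample buffer, and compare with your usual lysate.
- If the lipase has a signal peptide, blot TCA-precipitated medium too. Processing can remove an N-terminal tag, and glycosylation can smear the band, which Endo H should sharpen.
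- Try the antibody at 1:1,000 overnight at 4°C with a sensitive substrate.

Include a known FLAG-tagged protein on the same blot. If it is also weak, replace the secondary antibody and substrate, and send us the image and antibody lot number if that doesn't help. If it is strong but the lipase stays faint, try inducing at 20 to 25°C, a pep4 deletion strain or a 3xFLAG tag.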